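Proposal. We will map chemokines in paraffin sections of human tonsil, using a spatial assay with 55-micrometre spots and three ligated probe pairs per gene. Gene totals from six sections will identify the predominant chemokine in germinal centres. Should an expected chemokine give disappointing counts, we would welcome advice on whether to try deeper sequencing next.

Review. My concern is that each total depends on a few short recognition sites. When one site performs badly, its contribution goes missing on every repeat, and the shortfall passes for biology. PCR measurements of gene copy number show this: a variant under a primer can hide one copy, giving a beautifully reproducible answer that is one too low.

Your probe pairs are the recognition sites. A chemokine with two feeble pairs would slip down the ranking, and you might name the wrong leader. More reads would preserve that handicap.

In the related single-cell Flex assay, probes against one gene can differ more than a hundredfold, leaving one to provide almost the entire count. The reason is unsettled, and I can only suspect the same in sections. Please check before buying more sequencing. Calculate each probe's mean over tissue-covered spots, pooling sections and including zeros, and divide by the highest mean for that gene. If ratios are uneven, consider removing probes below 0.2 and averaging those left, with one list for all sections. Since better accuracy is not established, report whether the leading chemokine changes between default sums and cutoffs of 0.1, 0.2 and 0.3.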